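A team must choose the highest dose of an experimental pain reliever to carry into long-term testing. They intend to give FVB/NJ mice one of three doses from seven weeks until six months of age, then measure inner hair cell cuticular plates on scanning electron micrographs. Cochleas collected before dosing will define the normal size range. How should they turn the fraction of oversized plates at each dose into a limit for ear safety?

Each measured area records whatever the plate has become by the day of fixation, with or without help from the drug. A plate is flagged when that area passes a cutoff. Call the flagged fraction Y in young untreated mice, C in six-month vehicle controls and T in six-month dosed mice. The planned comparison then splits into two terms:

T − Y = (T − C) + (C − Y).

Only T − C concerns the drug, so the plan works only if C − Y is near zero. That cannot be assumed. In one FVB/NJ colony, wild-type plates are enlarged and knobbed by four months, when surface area fails to distinguish them from diap3-related swelling. The cause is unresolved. A similar change here could make every dose look toxic and sink a usable compound.

The procedure follows from the equation.

First, measure C. Raise vehicle controls to six months, with at least three cochleas per age and group, and match colony, processing, cochlear position and viewing angle. This matters most, since the terms cannot otherwise be separated.

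Second, calculate flagged plates and fused bundles as separate fractions of the cells examined. In diap3-overexpressing mice, fusion tracks the loss of auditory brainstem response amplitude and enlargement does not, so pooling them could blur a useful signal.

Third, obtain Y and C blind. If both are low, ordinary surface scoring stands. If Y is high, revisit the criteria and preparation and score again. If only C is high, the cutoff detects an age-related change, without explaining it. A small T − C then cannot certify safety either, because injury could hide among plates that would be flagged anyway.

Fourth, in that last case, compare six-month dosed and vehicle plates by transmission electron microscopy, using radial sections from one location, such as the 16-kHz region. Wild-type interiors remain homogeneous at that age, while young diap3 plates are displaced or discontinuous. This is slow work, and its ability to separate older groups is unproven.

If C is high, base the dose limit on bundle fusion, cell loss and any interior defects in excess of those in vehicle controls.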